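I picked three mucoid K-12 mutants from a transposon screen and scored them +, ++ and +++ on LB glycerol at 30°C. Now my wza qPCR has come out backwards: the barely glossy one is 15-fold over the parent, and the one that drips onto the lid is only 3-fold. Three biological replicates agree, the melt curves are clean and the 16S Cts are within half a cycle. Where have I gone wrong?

Probably nowhere. With agreeing replicates, clean melts and steady 16S, I'd believe the numbers. Mucoidy can't reliably rank wza expression, because slime accumulates over days and also depends on where the polymer ends up.

I'd consider these explanations, in order:

- The dripping mutant may shed its colanic acid while the glossy one keeps it anchored, which looks far less slimy. Grow them for 24 hours in LB glycerol at 30°C and spin at 3,300 × g for 10 minutes. A cloudy supernatant suggests anchored capsule. To check, compare fucose in boiled whole culture with that in the clear supernatant of an unboiled aliquot (15,000 × g, 30 minutes). Less slime doesn't necessarily mean more expression, though.
- The samples may not be comparable. If the RNA came from broth or a different growth stage, the ranking can change. Repeat with cells from the scoring plates, at an early and a late time.
- The insertions may affect different steps. Your glossy mutant could have strong Rcs activation but limited precursor supply or assembly, while the dripping one channels more sugar into polymer. An insertion near wza could also drive it from a transposon promoter.

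The quickest check on expression is to run rprA and a downstream gene such as gmd on your existing samples, with no-RT controls to exclude DNA carryover. If both follow wza, the Rcs ranking is real. If rprA doesn't follow, suspect a local insertion effect or a change in RcsA.

Meanwhile, map all three insertions by arbitrary PCR. If they don't explain the phenotypes, move each into the clean parent with P1, because mucoid strains readily pick up suppressors.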